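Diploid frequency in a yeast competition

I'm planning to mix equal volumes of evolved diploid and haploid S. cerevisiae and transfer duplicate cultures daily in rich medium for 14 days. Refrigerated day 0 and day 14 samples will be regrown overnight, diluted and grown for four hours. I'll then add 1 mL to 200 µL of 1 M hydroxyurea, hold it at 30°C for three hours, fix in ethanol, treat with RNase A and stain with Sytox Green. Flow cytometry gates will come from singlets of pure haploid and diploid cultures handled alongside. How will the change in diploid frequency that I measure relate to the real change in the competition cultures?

Your assay depends on hydroxyurea holding haploids near 1C and diploids near 2C, since a haploid that finishes replication would fall in the diploid gate. The final concentration is about 167 mM, within the usual arresting range and far too much for the cells to use up. Four hours of fresh growth should have them cycling, and three hours of treatment is roughly two 90-minute cycles, enough for cells past S phase to divide and arrest. Replication does creep forward in hydroxyurea, but most cells should remain well short of doubling their DNA.

Any escape would also appear in your pure haploid control. If 5% entered the diploid gate, a true rise from 50% to 80% would read as 52.5% to 81%, shrinking a 30-point change to 28.5. Inventing a ten-point change would require escape to differ by roughly twenty points between samples, which is unlikely with parallel handling.

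Regrowth adds a little competition, roughly five to ten generations against about 90 in the experiment, assuming hundredfold daily dilutions. Both time points receive it, so its effect on the diploid-to-haploid ratio largely cancels. Two weeks of refrigeration should cost either type little viability. Equal volumes need not contain equal cell numbers, but you measure the starting frequency.

Your measured change should therefore track the real change closely in direction and size, probably within a few percentage points. Run it as planned, using the pure cultures to correct any small overlap between gates.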